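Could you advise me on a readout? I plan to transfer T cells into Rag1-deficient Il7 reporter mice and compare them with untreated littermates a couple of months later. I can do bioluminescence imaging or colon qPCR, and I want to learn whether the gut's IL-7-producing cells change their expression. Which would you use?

Most people would pick one assay and read it per cell. However, transfer thins the colon wall, and total light falls while Il7/β-actin rises modestly, so either assay could mislead you. Whether that rise comes from expression per cell, cell mixture or β-actin is unsettled. Labs get differing results, so check yours by imaging each colon and taking matching qPCR and histology segments at a single time point. Report light and relative mRNA separately, beside epithelial size, and measure sorted producers before making any claim about individual cells.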